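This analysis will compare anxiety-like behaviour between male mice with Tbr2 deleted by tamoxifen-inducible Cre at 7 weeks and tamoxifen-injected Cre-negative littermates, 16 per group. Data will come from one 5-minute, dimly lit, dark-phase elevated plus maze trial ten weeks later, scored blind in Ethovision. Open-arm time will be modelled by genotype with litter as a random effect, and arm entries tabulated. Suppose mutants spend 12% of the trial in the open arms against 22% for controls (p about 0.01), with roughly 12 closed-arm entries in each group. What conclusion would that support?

The obvious reading would be that deleting Tbr2 in adulthood increases anxiety-like behaviour. Mutants would have spent about 36 seconds of the trial in the open arms against 66 seconds for controls, a reduction of nearly half. Both groups receive tamoxifen, scoring is blind and litter is included in the model, so the comparison is a fair one.

That reading could be undone if the mutants simply moved less. A sluggish mouse may settle in a closed arm and accumulate little open-arm time without being any more fearful. For this to explain so large a gap, mutants would have to be noticeably less active, and they should then make fewer entries into the sheltered arms too. Closed-arm entries are the usual index of general activity in this maze, and they would be about 12 in each group. That is a normal amount of exploration for five minutes, with plenty of room for a decrease to show. The mutants would be moving between arms readily while spending less time in the exposed ones, so reduced locomotion would not account for the result.

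The first reading therefore holds. We will conclude that male mutants show increased anxiety-like behaviour in the elevated plus maze ten weeks after induction. We will report the 10 percentage point difference with its confidence interval, alongside the matching closed-arm entries as evidence of comparable activity.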